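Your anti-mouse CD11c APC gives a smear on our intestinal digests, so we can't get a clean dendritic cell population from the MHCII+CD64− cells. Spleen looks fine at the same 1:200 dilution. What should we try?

My best bet is that the digest is reducing your CD11c signal or raising the background, since the spleen staining shows the antibody works. I'd check these in order:

1. Test for enzyme damage by putting half a spleen through the full gut protocol and staining both halves. If CD11c drops, omit any dispase, shorten the digest or try another collagenase. Collagenase VIII at about 1 mg/ml for 15 to 20 minutes is a reasonable start for small intestine, with longer for colon.
2. Run a gut FMO without CD11c. If it also smears, suspect autofluorescence, dead cells or spillover. Gate live CD45+ singlets, exclude high side scatter eosinophils and check compensation.
3. Exclude B cells with CD19. They are MHCII+CD64− and can swamp this gate, especially if Peyer's patches or follicles remain.
4. Titrate on gut cells from 1:50 to 1:400 at a fixed cell number, with Fc block, for 30 minutes at 4°C.

You can do all four in one experiment. Some spread is normal in gut, partly because macrophages express CD11c and slip through when CD64 staining is weak. If it persists, add CD26 and gate CD11c+CD26+ cells, then confirm the subsets with CD103 and CD11b. In colon, where some macrophages lack CD64 altogether, add CD14 alongside CD26 and exclude only the CD14+CD26− cells, as some DCs are also CD14+. If that fails, send us the lot number, digest protocol and plots.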